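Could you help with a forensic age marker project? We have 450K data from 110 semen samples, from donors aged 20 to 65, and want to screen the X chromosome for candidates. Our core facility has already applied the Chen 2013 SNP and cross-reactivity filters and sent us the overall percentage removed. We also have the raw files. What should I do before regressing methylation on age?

Redo the SNP filter for X first. That Chen list includes no sex-chromosome probes, although the cross-reactivity list does, so some of your candidates could reflect donor genotype. The facility's overall percentage cannot be converted into an X loss.

Look up each list's probes in the manifest and count them by chromosome. Then apply a recent variant annotation with confirmed X coverage, using a minor allele frequency above 1%. About 150–180 X probes should be flagged. Record the annotation version, threshold and actual removals, then fit your age models.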